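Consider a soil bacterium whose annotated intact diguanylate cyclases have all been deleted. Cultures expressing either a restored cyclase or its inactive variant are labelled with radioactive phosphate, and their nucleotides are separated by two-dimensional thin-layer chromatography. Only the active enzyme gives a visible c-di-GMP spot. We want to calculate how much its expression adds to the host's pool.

Spot intensity reflects the whole pool, including any made by pseudogenes retaining catalytic domains beyond premature stops. Call the host's level B. Active enzyme gives A = B + E, and inactive enzyme gives I = B + D, where E and D are their net effects. Thus A − I = E − D, which overstates E whenever dead protein lowers the pool. Even a near-wild-type pool can become invisible. Measure B in matched empty-vector cultures and calculate E = A − B. Evidence for suppression is slim and conflicting, so check I against B yourself.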